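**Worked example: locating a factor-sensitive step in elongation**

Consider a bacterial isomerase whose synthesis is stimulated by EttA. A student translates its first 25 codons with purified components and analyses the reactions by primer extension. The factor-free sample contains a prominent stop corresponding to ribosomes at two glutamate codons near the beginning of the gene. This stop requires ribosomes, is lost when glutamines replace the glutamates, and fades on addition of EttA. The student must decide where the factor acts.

The direct interpretation is correct: EttA relieves a stable stall at the acidic pair. Some acidic motifs destabilise ribosomes and give no signal in the factor-free sample, and mapping those calls for capture with the hydrolysis-defective variant EttA-EQ2. In this example, the prominent stop shows that the complex survives unaided, which makes capture unnecessary. The student should measure the stop against a sequencing ladder, count 15–16 nucleotides back to the P-site codon, and report that position. Single substitutions in a reporter can then establish how much each glutamate contributes.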